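Dried blood cards are meant to preserve metabolites for later measurement. Yet the metabolite NAD+ declines on the card and can rise in frozen water extracts, probably because surviving enzymes make it from related compounds.

Bead pull-downs are meant to reveal which proteins bind each other. During hours in cold cell extract, a shortened protein can be destroyed, possibly by the proteasome, so that it merely seems a poor binder.

In both, preparation leaves the sample free to change.

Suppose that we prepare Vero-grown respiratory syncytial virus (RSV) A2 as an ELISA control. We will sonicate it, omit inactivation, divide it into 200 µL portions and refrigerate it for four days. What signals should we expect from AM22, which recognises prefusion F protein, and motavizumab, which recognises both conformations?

The refrigerated portions correspond to the waiting extracts, and prefusion F to the vanishing protein. Expect AM22 near background while motavizumab still binds, so a good antibody could seem faulty. F refolds spontaneously, so blocking enzymes is no remedy.

Untreated virus does not stay native. Prefusion F can be scarce after sonication and is almost gone after three days at 4 °C.

1. Choose the harvest time by the calibrated AM22-to-motavizumab ratio, starting around 60 hours.
2. Scrape and clarify cold, without sonicating.
3. Use it that day, or fix it fresh for 12–24 hours at room temperature.
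4. When fixing, titrate around 0.05% formaldehyde, keep both signals, and verify inactivation separately.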